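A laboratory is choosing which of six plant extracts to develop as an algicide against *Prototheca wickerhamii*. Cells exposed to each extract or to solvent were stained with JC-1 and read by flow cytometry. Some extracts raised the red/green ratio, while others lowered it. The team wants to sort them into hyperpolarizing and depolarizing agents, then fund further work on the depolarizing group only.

No uncoupler control accompanies these ratios. In *P. wickerhamii*, the depolarizer CCCP can raise red/green, so this sorting could discard the very extracts wanted. Evidence for the reversal is limited, so check locally by staining solvent, CCCP and extract samples together. Divide each background-corrected ratio by the solvent ratio. Unless CCCP gives a value clearly below 1, treat shifts as possible mitochondrial perturbation of unknown direction. Do not swap the categories, since the dye may not track potential. Before allocating funds, confirm directions with another probe that passes its own uncoupler control.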